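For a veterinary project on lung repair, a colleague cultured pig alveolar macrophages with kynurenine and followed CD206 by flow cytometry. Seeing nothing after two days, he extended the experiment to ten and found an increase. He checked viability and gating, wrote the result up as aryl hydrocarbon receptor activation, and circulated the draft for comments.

Late increases can arise when macrophages gradually metabolize kynurenine to quinolinate, so his staining cannot identify a receptor. Quinolinate probably signals through NMDA receptors, Foxo1 and PPARγ, although the evidence is largely from mice.

To check in pigs, he should split cultures between solvent and the kynurenine 3-monooxygenase inhibitor UPF648, then supply each set with vehicle, kynurenine or equimolar quinolinate for ten days. Mass spectrometry must confirm reduced quinolinate formation. If quinolinate alone overcomes the inhibitor, he should credit conversion. If kynurenine remains effective, direct signaling or another branch becomes more plausible.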